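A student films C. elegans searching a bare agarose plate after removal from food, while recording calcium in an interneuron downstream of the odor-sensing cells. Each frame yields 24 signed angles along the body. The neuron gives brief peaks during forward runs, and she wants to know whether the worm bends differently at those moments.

Each angle vector is a wave plus a turn: θ = u + r. A travelling wave combines two fixed shapes, estimated by the leading principal components of pooled wild-type postures, e₁ and e₂. Hence u = (θ·e₁)e₁ + (θ·e₂)e₂ and r = θ − u.

The amplitudes U = Σ|uᵢ| and T = Σ|rᵢ| tend to vary inversely, so Σ|θᵢ| can hold steady while both change. She should therefore average U and T separately around peaks, using forward frames only. Neural evidence is thin, so she should check against time-shifted traces across animals.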